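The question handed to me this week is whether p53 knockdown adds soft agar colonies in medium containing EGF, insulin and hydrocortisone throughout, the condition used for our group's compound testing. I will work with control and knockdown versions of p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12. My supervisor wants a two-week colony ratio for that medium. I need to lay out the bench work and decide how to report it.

These cells form many colonies despite intact p53 when the three supplements are always present. That becomes a problem when someone asks whether p53 can limit colony formation at all and reads a small difference as a no. For that question, I would leave the supplements out for the first three days.

My question, however, specifies the fully supplemented medium. A small difference there is a valid answer, and withdrawing supplements would give me a ratio for a condition that I was not asked about. The ordinary assay fits.

1. I will grow both lines in parallel and verify knockdown by Western blot, so that similar counts cannot be put down to failed depletion.
2. I will make single-cell suspensions and check viability, since clumps or dead cells would distort the ratio.
3. For each line, I will prepare triplicate wells on the same day. Each gets 2 ml of 1% agar, followed by 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum.
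4. From the outset, I will include 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone in both layers and in the 1 ml DMEM overlay. The overlay will also carry 500 nM 4-hydroxytamoxifen to induce RAS.
5. I will renew that same overlay after three days and again after a week.
6. At two weeks, I will count coded wells using a single size threshold and divide the knockdown mean by the control mean. Independent repeats will give me the uncertainty.

I expect plenty of colonies in both lines and little extra from knockdown. My wording will tie the result to this medium, without suggesting that p53 is irrelevant in general. I will keep the supplements in from the first day and report the ratio as the effect of p53 knockdown under continuous supplementation.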